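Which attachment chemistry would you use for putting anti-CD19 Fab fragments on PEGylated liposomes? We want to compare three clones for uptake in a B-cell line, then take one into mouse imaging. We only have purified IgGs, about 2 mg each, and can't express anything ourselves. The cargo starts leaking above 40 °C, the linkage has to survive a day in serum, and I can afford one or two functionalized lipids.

I'd couple Fab' hinge thiols to DSPE-PEG2000-maleimide on preformed liposomes. This attaches all three clones through the same region, points the binding sites outward and avoids the roughly 60 °C step typical of post-insertion. The linkage is generally adequate for 24-hour imaging, although some exchange with serum thiols occurs.

1. Check species and isotype. Use pepsin at pH 4 to 4.5 for most IgGs, ficin for mouse IgG1, or IdeS for human IgG. Pilot on 50 to 100 µg, check by nonreducing SDS-PAGE, then scale up and purify the F(ab')2.
2. Prepare liposomes with 1 mol% maleimide lipid and 4 mol% ordinary mPEG-DSPE. Use them promptly, since maleimide hydrolyzes.
3. Reduce the F(ab')2 with about 10 to 20 mM cysteamine in 5 mM EDTA for 60 to 90 minutes at 37 °C, piloting to limit light-chain reduction. Desalt thoroughly, as residual thiol consumes maleimide. Budget on about 0.5 mg Fab' per clone.
4. Immediately mix 20 to 30 µg Fab' per µmol lipid in degassed HEPES saline with EDTA at pH 6.5 to 7. Leave for two hours at room temperature, then overnight at 4 °C.
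5. Quench with 1 mM cysteine, remove free Fab' on Sepharose CL-4B, and measure size, cargo retention and protein per lipid.

Match Fab density across clones, aiming for about 20 to 40 per 100 nm liposome, or you may simply rank coupling efficiency. Include cysteine-capped liposomes and a CD19-negative line, and compare 4 °C with 37 °C to help distinguish binding from uptake.

Before imaging, incubate the winner in mouse serum for 24 hours at 37 °C and recheck binding and leakage, since body temperature is close to your cargo's limit.

If Fab loss is excessive, make DSPE-PEG-DBCO your second lipid and click on Fab labeled sparingly with NHS-azide. This sacrifices orientation for a more stable linkage. It also works with papain Fab if a clone gives poor F(ab')2, in which case switch all three. Even with one protocol, random lysine coupling may hide the binding site more in one clone than another, because sequence affects which lysines react. Before rejecting a clone that binds poorly by this route, test its unmodified Fab on the cells by flow cytometry. If that binds well, suspect the attachment.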